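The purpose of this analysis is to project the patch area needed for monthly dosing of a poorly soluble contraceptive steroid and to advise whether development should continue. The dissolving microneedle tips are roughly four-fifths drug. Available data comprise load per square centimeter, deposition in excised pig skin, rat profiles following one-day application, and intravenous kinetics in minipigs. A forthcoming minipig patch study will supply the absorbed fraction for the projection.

Wear time will be established in living minipigs before any area is calculated. Drug-rich tips can remain attached there for days despite dissolving readily in excised skin and working in rats. Removal after one day could leave almost no depot, inflate the projected area more than tenfold and end a viable project.

1. Animals will wear the final patch and dressing for 24, 48 or 96 hours, in a pilot or as arms of the main study. The longest arm tests for a plateau, because support for any particular duration is slight.

2. Removed patches will be examined microscopically. Patches, dressings and skin wipes will be assayed. Persistent tips with high residual drug will prompt longer wear. Where feasible, in vivo imaging will check for shallow insertion, which can look the same.

3. Plasma will be collected immediately before removal, at short intervals afterward, daily through the first week and weekly thereafter. The assay will accommodate delivery from below 1% to about 60%. Rapid disappearance will be read as a sign of little depot.

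4. The absorbed fraction will be F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Application-site skin will be assayed for unabsorbed drug. Load minus residual will be reported only as an upper bound.

5. The selected wear will be the shortest tolerated period after which tips are absent, residual drug has stopped falling and exposure continues. If none qualifies, sizing will be deferred.

6. Using that arm alone, area will equal the required monthly absorbed dose divided by the product of F and load per square centimeter. The range across animals will be reported.

Monthly coverage will be judged from the minipig curves, since exposure may end much sooner than in rats. Human projections will remain provisional, as human skin may need less wear.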